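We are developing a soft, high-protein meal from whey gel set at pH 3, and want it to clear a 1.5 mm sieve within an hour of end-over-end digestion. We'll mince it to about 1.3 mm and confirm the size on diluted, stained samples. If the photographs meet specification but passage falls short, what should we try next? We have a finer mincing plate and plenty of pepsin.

Before using either, consider that your specification is checked on separated pieces, while performance is tested on pieces left together. Where surfaces are tacky, those are different populations: small units can build large bodies, and preparing a clean picture takes them apart again.

Whey gel set at pH 3 is tacky in this way. Its fragments probably stay clustered during gentle mixing, which would explain why some are held back when pH 5 gel of equal fineness passes completely. Your photographs would then understate the effective size, and you could spend weeks adjusting the cut or the enzyme without addressing adhesion.

Your next experiment should image the digesta untouched. At one hour, pour one tube gently into a wide dish and photograph it straight away in its own liquid, measuring each cluster whole. Dilute it only afterwards, for a second picture. Sieve a companion tube, photograph the residue before any rinse, and then disperse that too. Include pH 5 mince to show how much apparent clustering is just overlap. These checks still need piloting, but if clumping is the cause, the retained lumps should separate into pieces smaller than 1.5 mm.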